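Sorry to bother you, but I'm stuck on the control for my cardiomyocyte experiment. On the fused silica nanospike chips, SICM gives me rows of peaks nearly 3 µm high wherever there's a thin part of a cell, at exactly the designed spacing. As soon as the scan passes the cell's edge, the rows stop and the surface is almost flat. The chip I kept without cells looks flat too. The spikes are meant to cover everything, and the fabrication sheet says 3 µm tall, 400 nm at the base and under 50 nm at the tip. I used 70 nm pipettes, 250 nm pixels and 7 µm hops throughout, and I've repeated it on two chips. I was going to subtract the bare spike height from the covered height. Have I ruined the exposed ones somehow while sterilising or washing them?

You probably haven't ruined them. My best bet is that the bare spikes are still standing but a vertical pipette can't detect them. Their walls are only about 3° from vertical, so they barely obstruct the current, and 250 nm pixels will usually miss a tip under 50 nm. The pipette therefore carries on down to the floor. A membrane draped over a spike makes a much broader obstacle, which would explain why the rows end exactly at the cell's edge. Your 7 µm hops are ample.

Breakage is less likely. Sterilising before seeding would also have damaged the spikes now under cells, although later wiping or rough handling could have snapped exposed ones. The pipette itself can also break spikes it fails to sense.

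I'd check in this order:

- Image the cell-free chip by SEM at 30 to 45° tilt, including scanned and unscanned areas. Rinse off the salt with water, dry it, and use low voltage or a few nanometres of metal coating. Intact spikes mean a detection problem, damage only where you scanned means collisions, and stumps everywhere point to handling or fabrication.
- If your rig allows, tilt the pipette and its hopping axis to about 30 to 35° above the chip, so that it faces the walls. The best angle depends on your setup, so try the cell-free chip first. Spikes should appear as steps until you rotate the data into chip coordinates.
- If neither is available soon, seed cells on that chip instead. Full-height peaks would show that the spikes survived while it looked flat.
- If you do find widespread stumps, compare with an unprocessed chip, then switch to gentle soaks without wiping or sonication.

Don't do the subtraction, because it would give you nearly 3 µm of apparent cell thickness. Use SEM for the bare height, and report the SICM peaks as membrane height above the chip floor, taking a bare area in the same scan as zero. Even that comparison won't resolve a thin layer over the tips, so use FIB-SEM sections of fixed cells if you need its thickness or how tightly it wraps.

A finer pipette and 20 nm pixels might catch more tips in vertical scans, but the walls would stay hard to sense and I still wouldn't trust the heights.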